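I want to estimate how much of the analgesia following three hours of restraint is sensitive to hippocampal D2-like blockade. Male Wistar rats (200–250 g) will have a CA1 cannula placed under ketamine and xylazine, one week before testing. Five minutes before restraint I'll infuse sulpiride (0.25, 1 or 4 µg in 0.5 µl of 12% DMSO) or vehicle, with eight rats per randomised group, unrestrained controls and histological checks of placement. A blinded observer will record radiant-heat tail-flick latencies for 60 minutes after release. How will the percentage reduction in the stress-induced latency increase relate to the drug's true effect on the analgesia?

Of the things your rats encounter besides sulpiride, I would look first at the anaesthetic and vehicle. Ketamine and xylazine are both analgesic, but they will have cleared long before a week has passed, and any lingering effect on stress responsiveness is shared across groups. The infusion contains only 0.06 µl of DMSO, given over three hours before testing and matched in the controls. Either would need to change the response to sulpiride substantially to distort your percentage, which is unlikely.

Restraint also changes tail blood flow, and a cooler tail takes longer to reach the flick threshold. A thermal contribution that sulpiride left untouched would dilute your percentage: if it made up a tenth of the latency increase, a true 60% reduction would read as 54%. A large distortion would require a sustained temperature difference, whereas stress-related vasoconstriction generally reverses after release. Recording tail temperature is an easy check, but I wouldn't expect it to dominate over the hour.

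Finally, sulpiride could alter the reflex independently of stress. Such small hippocampal doses are unlikely to impair a spinal response directly, and unrestrained rats given the drug would reveal any shift.

I expect your percentage to be a reasonable estimate of the drug's true effect, within the uncertainty of eight rats per group. Calculate it from the restrained-minus-unrestrained difference under sulpiride relative to that under vehicle, preferably over the whole hour. It will describe the share of analgesia prevented by these doses given before restraint.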